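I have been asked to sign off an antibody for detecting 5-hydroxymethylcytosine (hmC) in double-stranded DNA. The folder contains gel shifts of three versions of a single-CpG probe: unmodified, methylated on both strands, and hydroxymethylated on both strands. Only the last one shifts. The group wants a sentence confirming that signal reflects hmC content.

None of these probes puts hmC opposite plain C. An antibody can nearly miss that pairing, even at high concentration, while binding hmC opposite methylcytosine (mC) or hmC. The blank methylated lane cannot reassure me, because mC may assist binding without being a target itself. This behaviour is documented for just one polyclonal, so I must check ours. I will titrate it against matched hmC/C and hmC/mC duplexes, retaining mC/mC, and compare shifted/(shifted + free). Each carries one hmC, so unequal binding would mean I cannot write that sentence.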